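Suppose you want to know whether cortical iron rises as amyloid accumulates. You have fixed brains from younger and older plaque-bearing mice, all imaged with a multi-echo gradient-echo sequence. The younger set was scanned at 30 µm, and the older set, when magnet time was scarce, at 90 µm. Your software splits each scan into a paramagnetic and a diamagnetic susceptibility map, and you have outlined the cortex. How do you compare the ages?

The usual move is to compare cortical means directly, but that confounds age with voxel size. You might expect large voxels to cancel opposing sources and shrink both components. With DECOMPOSE-QSM in this tissue, diamagnetic magnitude falls while the paramagnetic mean rises. Your older mice could seem richer in iron without having gained any. So crop the fine scans' k-space to 90 µm, keep the field of view, and rerun the whole reconstruction before comparing. Evidence for this shift is limited, so measure its size in your own brains by comparing their fine and cropped versions.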